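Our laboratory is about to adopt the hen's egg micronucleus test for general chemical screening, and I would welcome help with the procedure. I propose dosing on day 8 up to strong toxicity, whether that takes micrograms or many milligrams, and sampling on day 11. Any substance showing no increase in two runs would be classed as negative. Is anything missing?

Add one branch, because reaching toxicity on day 8 does not guarantee detection. Benzo[a]pyrene would pass your rule despite being genotoxic. Day-9 treatment permits higher doses and catches it, although the data are sparse and generality is unproven.

Whenever viability falls under 40% below approximately 1 mg/egg without extra micronuclei, redo the dose search on day 9. Increase from the earlier limit to the most that at least 40% of eggs survive. Require one day-9 application, sampled on day 11, before classifying any such substance as negative.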